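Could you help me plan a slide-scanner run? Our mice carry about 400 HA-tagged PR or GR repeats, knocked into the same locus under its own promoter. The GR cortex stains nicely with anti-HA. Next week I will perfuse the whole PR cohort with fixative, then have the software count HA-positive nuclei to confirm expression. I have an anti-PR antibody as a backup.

Freeze unfixed tissue from some animals before fixing the rest. Long polyPR at endogenous levels may look like wild type with both antibodies, even when polyGR stains, so your counts could miss expression entirely.

Compare transcripts between lines by quantitative RT-PCR, with primers across a shared upstream exon junction and in the tag. Homogenize tissue in RIPA buffer with 2% SDS, sonicate, clear, and run a PR sandwich immunoassay against wild-type and GR controls. Pilot both stains before scanning. If only the lysate shows protein, report polyPR as expressed with unknown localization.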